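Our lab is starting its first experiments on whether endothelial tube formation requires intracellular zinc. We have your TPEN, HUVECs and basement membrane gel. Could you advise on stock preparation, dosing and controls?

Start with 0.5, 1, 2, 3 and 5 µM TPEN and read tube formation at 4 to 6 hours. Longer exposure can cause apoptosis, so look for a dose that affects tubes while sparing viability. Plan a copper control too. In air, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Premixed zinc blocks this as well, so rescue cannot identify the metal.

1. Dissolve TPEN at 10 mM in anhydrous DMSO (4.25 mg/mL) and store single-use aliquots at -20 °C. Dilute freshly, matching DMSO at 0.1% or less.
2. Thaw the gel overnight on ice, add 50 µL per well of a 96-well plate with chilled tips, and set for 30 minutes at 37 °C.
3. Seed 10,000 to 15,000 HUVECs (passages 2 to 6) per well in treatment medium, in triplicate. Keep serum and gel lots constant, since their zinc shifts the effective dose.
4. Include vehicle, the permeant Cu(I)-selective chelator PSP-2 (titrate around 10 µM), PSP-2 preloaded with equimolar Cu(I), TPEN premixed with equimolar zinc sulfate, and zinc alone. Add 10 µM Ca-EDTA as an impermeant comparison, increasing it in serum-rich medium.
5. Check viability and caspase-3/7 activity in parallel wells, and confirm depletion with FluoZin-3 AM and, ideally, ICP-MS.
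6. Quantify tube length and junctions blind, across three independent experiments.

If PSP-2 mimics TPEN and its loaded form doesn't, copper is implicated. If only TPEN works although PSP-2 lowered copper, zinc is more plausible. Strengthen the case by washing out TPEN and comparing recovery with zinc, iron, manganese or copper. If every effective dose kills, try a 1 to 2 hour pretreatment, then wash before seeding.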